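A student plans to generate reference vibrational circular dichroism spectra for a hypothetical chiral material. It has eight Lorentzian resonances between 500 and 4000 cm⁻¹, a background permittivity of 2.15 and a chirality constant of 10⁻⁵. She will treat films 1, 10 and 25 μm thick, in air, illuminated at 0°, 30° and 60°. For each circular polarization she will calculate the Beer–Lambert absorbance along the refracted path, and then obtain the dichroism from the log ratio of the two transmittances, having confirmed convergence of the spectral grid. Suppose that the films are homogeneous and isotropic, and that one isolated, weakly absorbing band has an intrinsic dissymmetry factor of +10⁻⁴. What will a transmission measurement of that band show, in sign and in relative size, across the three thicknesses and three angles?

The main thing her calculation omits is reflection and interference. With an index of about 1.47, each face reflects roughly 3.6% at normal incidence, and fringes add between zero and about 0.06 to the apparent absorbance. That can exceed a weak band's absorption and dwarfs its dichroism, so it matters whether it cancels.

At normal incidence it does. Reflection reverses handedness, so each internal round trip samples both circular indices, giving both incident polarizations the same interference factor. Their log transmittance ratio retains only the single-pass differential absorption.

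At oblique incidence, unequal s and p transmission mixes the circular states, and cancellation becomes imperfect. At 60°, each face reflects about 16% of s light and almost no p light. However, an achiral isotropic film still transmits both hands equally, so this modifies the existing chiral signal without creating a large offset. I would estimate corrections of a few percent at 30°, and perhaps ten to a few tens of percent at 60°, especially in the thinnest film. That could blur the angular trend but should not reverse the band's peak. A weak band also leaves ample transmitted light.

She should therefore expect a positive band throughout, with ΔA about 10⁻⁴ times the true band absorbance. It should scale approximately as 1:10:25 with thickness and, from the refracted paths, 1:1.06:1.24 with angle, with the 60° values least exact. To recover the dissymmetry factor from measurements, she should divide by absorbance corrected for reflection and fringes.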